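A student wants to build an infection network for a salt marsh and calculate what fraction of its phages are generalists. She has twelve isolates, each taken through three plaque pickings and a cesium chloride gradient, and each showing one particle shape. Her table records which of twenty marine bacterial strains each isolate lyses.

Each row describes a stock. If it holds phages with host sets A and B, the row can show A ∪ B, so two specialists can resemble one generalist. Her purification cannot exclude this, because look-alike phages can share a density and persist together through successive plaques. How commonly is unknown.

Counting generalists therefore requires counting genomes first. Deeply sequence each stock's nuclease-treated particles, assemble de novo and inspect every viral contig. Where several genomes appear, test fresh plaques by genome-specific PCR, then propagate, resequence and reassay single-marker lysates. Label unresolved rows as stocks, and report them separately.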